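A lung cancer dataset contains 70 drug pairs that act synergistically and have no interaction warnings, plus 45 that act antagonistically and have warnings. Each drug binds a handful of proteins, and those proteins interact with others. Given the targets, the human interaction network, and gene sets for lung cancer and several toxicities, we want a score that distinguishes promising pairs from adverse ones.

Begin with pooled targets A and a gene set B. Their separation is s = d_AB − (d_AA + d_BB)/2, where each term is a mean nearest-neighbor shortest-path distance. Nothing here asks whether A is nearer to B than to other genes. Numerous or central targets could be near almost everything. This is a plausible, untested reason why synergistic, unflagged pairs tend to be closer to disease and toxicity genes alike. Small separation therefore cannot stand for risk.

We need a quantity for which genes compete. Place one unit of probability evenly on the targets, giving p₀. Let it travel along STRING edges scoring above 400, with the adjacency matrix W normalized so that its columns sum to one. Returning half to the targets at each step gives

p ← 0.5Wp + 0.5p₀.

Iteration converges to p = 0.5Σ(0.5W)ᵏp₀, summed from k = 0. Every route contributes, longer routes count less, and the total stays fixed.

Seeds score highly by construction, so remove them. Sort the rest and discard the faint tail at the elbow, the point farthest from the line joining the endpoints. Preference for a gene set now appears as concentration near the top. Measure it as a normalized score from positive-tailed, preranked enrichment, using separate sets of 5–500 genes.

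Compare groups by rank-sum tests in both directions. Disease enrichment should be greater in synergistic pairs, and general toxicity and liver injury enrichment in adverse pairs. Cardiotoxicity and neurotoxicity may remain inverted, so examine their overlap with disease genes.

Finally, within training folds, select correctly directed sets and cutoffs maximizing balanced accuracy. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets vote oppositely. Averaging within categories and then across them weights both equally. Call positive scores effective, but check held-out specificity, and remember that these labels cannot disentangle synergy from safety.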